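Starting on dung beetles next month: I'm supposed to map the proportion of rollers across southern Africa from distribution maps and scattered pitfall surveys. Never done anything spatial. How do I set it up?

I'd build the map from the distribution maps and use the pitfall surveys to test it. The idea is to lay a grid over the region, list the species in each cell, and divide the number of rollers by the number with known behaviour. R with sf and terra does all of this, and the free book Geocomputation with R is a good introduction.

First ask whether "proportion" means species or individuals. Ranges give you the share of species, which can differ greatly from the share of beetles in a trap if rollers tend to be commoner or rarer than other species.

Start with a table classifying each species as roller, tunneller, dweller, kleptocoprid or unknown, with names matched across sources. Genus is often a reasonable guide, but have a specialist check it. Project everything to an Albers equal-area projection centred on the region, then make a 100 km grid, since range outlines overstate occupancy at fine scales. Rasterise each range with touches = TRUE so small ranges survive, and background = 0 so the layers add properly. Sum the rollers, sum all classified species, and divide. Grey out cells with fewer than about ten species, and repeat at 50 and 200 km to see whether the pattern holds.

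For the surveys, record coordinates, dates, bait and trap days, keeping comparable rainy-season samples. Pool them by cell and plot the observed share of roller species against the mapped share.

If your maps turn out to be point records, use well-sampled cells or fit distribution models, because blanks often mean nobody collected there. If you need the share of individuals, still start with species counted equally, since rough abundance weights can add more error than they remove. That may not hold for dung beetles, so test the map against the rollers' share of the catch. If it fits poorly, model the pitfall counts against rainfall, temperature and soil with a beta-binomial regression, testing on held-out regions and predicting only within sampled conditions.

Get ten species working from start to finish first, plotting each step over country borders to catch coordinate mistakes.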